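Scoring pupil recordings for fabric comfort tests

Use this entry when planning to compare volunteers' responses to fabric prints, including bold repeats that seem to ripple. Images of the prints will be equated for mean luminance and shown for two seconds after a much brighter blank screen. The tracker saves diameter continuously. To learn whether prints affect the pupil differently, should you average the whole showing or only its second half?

Most people would choose the second half, but either average can miss something. Motion illusions shown this way briefly constrict human pupils, and prints might too.

1. Plot pilot traces from onset and fix your windows, because timing may differ.
2. Subtract the mean of the last 500 ms before onset, to remove starting differences.
3. Fit an early slope, trying 400 to 650 ms, because a negative value exposes constriction.
4. Require matched non-rippling controls and motion ratings before crediting perception, because contrast might be responsible.
5. Report the slope with both averages, so that neither phase is lost.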